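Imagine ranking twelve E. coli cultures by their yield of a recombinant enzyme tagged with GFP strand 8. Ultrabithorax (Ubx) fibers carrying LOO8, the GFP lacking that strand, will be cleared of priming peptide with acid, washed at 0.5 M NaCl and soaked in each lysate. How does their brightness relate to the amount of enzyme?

Emptying Ubx-bound LOO8 at 0.5 M NaCl is the weak link. Write brightness as F = B + R × q, where B is background, R is recoverable fluorescence and q is fractional occupancy. Stripping and washing at 0.3–0.5 M leaves R near zero, so F reveals nothing about enzyme. At 1.5 M, B obscures the response. Using 1.0–1.25 M in both steps restores R, and a no-peptide control supplies B, giving F − B = R × q. Lysate performance remains unproven, so prepare fibers at 1.25 M and rank cultures only if spiked tag-free lysate outshines unspiked lysate.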